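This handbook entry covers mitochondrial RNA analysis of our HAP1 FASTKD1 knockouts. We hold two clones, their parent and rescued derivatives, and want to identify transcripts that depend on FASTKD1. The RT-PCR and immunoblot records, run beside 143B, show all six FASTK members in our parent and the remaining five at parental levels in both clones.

Some laboratories' HAP1 stocks lack FASTKD2, so a deletion can remove nothing or leave two members missing. Editing can also lower or raise relatives. Our records exclude both problems, so use the ordinary single-knockout interpretation.

1. Check that your vial comes from the recorded stock, because expression varies between stocks.
2. Compare each transcript between parent and both clones, because agreement argues against clonal accidents.
3. Measure the rescued cells, because reversal links a change to the deletion.
4. Attribute shared, rescued changes to FASTKD1 loss, since its relatives remain unchanged.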